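The bridges between germ cells in a fetal mouse ovary are about a micrometre wide, and they acquire the protein TEX14 only gradually. A stain for it finds most older bridges but misses many young ones, so the cells seem less connected early on than they are.

An antiserum against one end of a protein can also miss its target when a fatty acid is attached nearby, possibly because the binding site is hidden. Plentiful protein then looks scarce. Each reagent works convincingly on one form while undercounting the total.

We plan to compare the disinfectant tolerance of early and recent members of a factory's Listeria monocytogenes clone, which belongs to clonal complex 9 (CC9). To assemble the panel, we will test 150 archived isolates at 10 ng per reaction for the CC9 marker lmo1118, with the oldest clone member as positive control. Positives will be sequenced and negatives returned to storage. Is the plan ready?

Admission to this panel rests on one feature, verified in one specimen. The control is our mature bridge or unmodified protein, the form that is certain to show up. Relatives without the feature would stay in the freezer, and the comparison would describe only part of the clone.

Such relatives do occur: isolates just a few alleles apart can differ in whether they have lmo1118 at all. Unlike TEX14 staining, this cannot be assumed to follow age, so negatives from every year need attention. Revise the plan so that exclusion requires a positive identification as something else.

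1. Run known positives and negatives at 10 ng, and place each assay's cycle threshold cutoff just above the early true positives.
2. Retain CC9 positives, and test the rest for the factory's other complexes in order of frequency.
3. Set aside only clear assignments to those complexes, leaving intermediate signals unassigned.
4. Confirm the species of unassigned isolates and sequence them with the CC9 positives.
5. Admit isolates to the panel by genome-wide distance, whatever their marker result.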